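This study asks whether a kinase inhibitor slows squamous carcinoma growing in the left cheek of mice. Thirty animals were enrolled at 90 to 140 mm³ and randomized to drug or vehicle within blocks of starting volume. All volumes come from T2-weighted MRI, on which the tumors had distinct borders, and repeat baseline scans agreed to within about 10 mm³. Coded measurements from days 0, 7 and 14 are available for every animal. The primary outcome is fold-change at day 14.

The analysis will use fold-change as proposed. Starting volumes of this size are misleading in the cheek when they come from calipers, which include normal muscle and can read about 100 mm³ with almost no tumor present. Here, each baseline describes a tumor seen on an image and is roughly ten times the rescan difference. Enrollment, blocking and ratios can therefore stand.

1. Each animal's day 14 volume will be divided by its day 0 volume, and the natural logarithm of that ratio will be taken.
2. A linear model will be fitted to the log ratios, with terms for treatment and randomization block. All thirty animals will be analyzed as assigned.
3. Residuals will be inspected for unequal spread and influential observations.
4. The treatment coefficient and its 95% confidence limits will be exponentiated, giving the ratio of geometric mean fold-changes for drug relative to vehicle.
5. Individual curves across all three visits will accompany the estimate.

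A ratio below one, with an interval excluding one, will be interpreted as slower growth on the inhibitor.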